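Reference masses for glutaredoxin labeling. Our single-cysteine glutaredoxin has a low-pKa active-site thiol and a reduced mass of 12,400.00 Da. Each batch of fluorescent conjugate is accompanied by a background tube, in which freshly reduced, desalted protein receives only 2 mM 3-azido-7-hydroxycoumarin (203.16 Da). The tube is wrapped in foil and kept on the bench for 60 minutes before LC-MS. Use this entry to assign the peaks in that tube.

1. Look for three species, since this much azidocoumarin can react with an activated thiol in an hour even though copper and alkyne are omitted. Unreacted protein, at 12,400.00 Da, may not dominate.
2. Assign 12,575.15 Da to the sulfenamide. Nitrogen is released, so the shift is 203.16 − 28.01 Da. An adduct retaining the azide is not expected.
3. Start deconvolution well below the parent, because sulfur loss falls at 12,367.94 Da. Dehydroalanine would be about 2 Da lighter, at 12,365.92 Da.
4. Include solvent-treated and pre-alkylated protein. Neither should show these shifts if the reaction needs both azide and thiol.
5. Repeat with a softer source. If signal moves from the sulfur-loss peak to the adduct, fragmentation is likely, and counting only the adduct underestimates labeling.
6. Sample several time points at 2 mM. Support comes from a single protein and azide pairing, so our extent of reaction must be measured.
7. Judge fluorophore background with the corresponding aminocoumarin, because the finished triazole has no azide to react.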